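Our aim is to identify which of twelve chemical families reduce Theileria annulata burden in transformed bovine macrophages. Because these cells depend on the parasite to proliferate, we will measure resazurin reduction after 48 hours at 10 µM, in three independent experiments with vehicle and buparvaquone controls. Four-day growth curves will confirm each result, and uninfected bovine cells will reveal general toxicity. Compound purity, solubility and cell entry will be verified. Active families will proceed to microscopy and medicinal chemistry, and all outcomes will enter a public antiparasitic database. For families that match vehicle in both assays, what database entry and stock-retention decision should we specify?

The usual expectation is simple. These cells need the parasite, so a compound that reduces burden should slow their growth. Buparvaquone should behave that way. Could burden fall while growth stays normal?

I first consider the ordinary false negatives. Purity, solubility and entry will be verified, so poor delivery is unlikely. Resazurin can misreport cell number, but the growth curves cover that. The uninfected cells help interpret toxic hits, though they say little about negatives.

What do the two assays actually measure? Both measure the host. Needing a parasite does not mean that growth tracks the amount of parasite. Each cell carries a schizont with many nuclei, and a much smaller schizont may still supply enough transforming signal. A compound could slow parasite replication while leaving that signaling intact. Host division would then dilute the parasite, and growth might falter only when cells receive too little or none.

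Would four days reveal that? Not reliably. That allows only a few host doublings, so nuclei per cell could fall severalfold while most cells remain infected. Does buparvaquone exclude this? No. It shows that the assays detect severe parasite injury, not gradual depletion. Agreement between the assays adds little here, because they share the blind spot.

Many negative families will probably be truly inactive. Still, I am confident these data cannot tell you which ones, and a public label of inactive could bury a useful series.

I would specify this entry: "No detectable effect on infected-cell resazurin reduction at 48 hours or growth over four days at 10 µM; parasite burden not determined." Retain the stocks. Before discarding any family, extend your microscopy to it, counting schizont nuclei per cell and the infected fraction against vehicle at day four.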